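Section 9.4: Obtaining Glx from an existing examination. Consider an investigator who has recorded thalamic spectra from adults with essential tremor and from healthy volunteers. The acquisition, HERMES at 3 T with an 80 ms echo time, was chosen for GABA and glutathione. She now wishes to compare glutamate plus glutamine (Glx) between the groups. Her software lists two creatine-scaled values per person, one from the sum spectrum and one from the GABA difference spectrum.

Intuition favours the sum, which retains every transient and avoids subtraction. Yet its between-subject coefficient of variation (SD/mean) in the adult thalamus is roughly 40–70%, against 30–40% for the difference spectrum and about 20% for short-TE PRESS. It may also vary with linewidth.

The investigator should designate the difference estimate in advance, repeat the analysis with the sum, and label both exploratory. Before revealing diagnoses, she should compute each estimate's coefficient of variation and linewidth correlation, and examine frequency drift. This local check is essential because the pattern has not appeared in every laboratory. Her group comparison should adjust for linewidth and scanner.

The tighter estimate is not necessarily accurate. Thalamic sum values tend to be about half those of PRESS, while difference values can be double. These biases change with Glx level, and both estimates preserve the ordering of individuals poorly, so no scale factor makes them equivalent to PRESS. A firm conclusion calls for short-TE PRESS in the same voxel, unless paired scans demonstrate a consistency intraclass correlation above about 0.75.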